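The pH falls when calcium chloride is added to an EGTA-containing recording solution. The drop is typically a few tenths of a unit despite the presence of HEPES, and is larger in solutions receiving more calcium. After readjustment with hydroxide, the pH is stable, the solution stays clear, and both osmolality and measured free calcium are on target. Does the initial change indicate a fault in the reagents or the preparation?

No, this is the expected chemistry, and your final checks show that the solution is fine to use.

Near neutral pH, most free EGTA carries two protons, which it releases when it binds calcium. Each millimolar of calcium bound therefore adds about 2 mM of acid, which is why the drop grows with the amount of calcium. HEPES limits the change but cannot prevent it: with 10 mM HEPES near pH 7.3, binding just 1 mM calcium lowers the pH by roughly 0.3 to 0.4 units.

Readjusting with hydroxide is the right response. It matters because EGTA's apparent calcium affinity is steeply pH dependent, so an uncorrected drop of 0.1 unit raises free calcium by roughly 60% in the buffered range.

For future batches, a few habits keep things consistent:

- Add all the calcium, magnesium and any ATP before the final pH adjustment, working at about 90% of the final volume. Adjust at the recording temperature, then make up to volume.
- Use the hydroxide that matches your main cation, such as KOH or CsOH, and note how much you add. Solutions with more calcium need more base, which can matter for reversal potentials.
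- For a calcium series, consider making matched EGTA and calcium-EGTA solutions, each adjusted to the same pH. Mixing them in different proportions gives intermediate free calcium levels with very little further adjustment.

There is no need to replace the reagents or remake this batch.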